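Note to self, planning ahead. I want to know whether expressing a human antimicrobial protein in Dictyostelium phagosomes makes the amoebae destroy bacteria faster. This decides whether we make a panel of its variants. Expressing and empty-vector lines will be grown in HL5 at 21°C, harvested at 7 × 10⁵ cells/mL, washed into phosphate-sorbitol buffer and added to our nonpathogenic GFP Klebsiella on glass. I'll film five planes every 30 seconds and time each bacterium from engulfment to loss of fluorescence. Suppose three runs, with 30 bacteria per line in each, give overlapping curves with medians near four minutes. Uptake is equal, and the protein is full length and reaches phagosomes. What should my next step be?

Start with the four minutes. In that time a phagosome has to close, acidify and acquire its contents, and the bacterium has to be damaged enough to go dark. Your control amoebae already manage all this within eight frames, so an added protein has very little time left to save.

Could the measurement be hiding a large effect? Thirty-second sampling would resolve a drop from four minutes to two, and ninety bacteria per line should reveal a shift that big, although you have only three independent runs. Five planes make drifting out of focus an unlikely explanation. Bleaching should fade uneaten bacteria too, and would hardly produce abrupt losses after engulfment.

Now consider what surrounds the cells. HL5 fills their endosomes with nutrients, but both lines get the same medium and wash. Sorbitol supports the bacteria osmotically as well as the amoebae, yet that is unlikely to save one with a punctured membrane. Any selection antibiotic carried over could weaken the bacteria, though washing should remove most of it.

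GFP deserves more thought, because it responds to acid as well as marking the bacterium. It goes dark once the phagosome is acidic and protons can reach the bacterial cytoplasm. Even a protein that breached the envelope instantly might therefore have to wait for acidification before you saw anything. The amoeba also brings its own weapons, which may finish this easy target before yours contributes. Equal uptake and correct delivery exclude neither limit, and more filming of these lines would not remove them.

I would hold the variant panel and repeat the comparison in a kil2 knockout, which should still acidify its phagosomes but destroys Klebsiella slowly. Confirm that the protein reaches phagosomes there, and that the empty-vector mutant takes substantially longer than four minutes. Make the panel only if expression reproducibly shortens that time. I am fairly confident this is the more informative test, but much less sure the protein will pass, since it may simply be inactive in that compartment.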